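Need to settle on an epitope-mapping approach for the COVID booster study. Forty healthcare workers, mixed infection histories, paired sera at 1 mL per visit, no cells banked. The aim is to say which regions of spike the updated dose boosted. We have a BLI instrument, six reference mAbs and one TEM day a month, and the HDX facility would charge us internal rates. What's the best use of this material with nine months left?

I'd use BLI competition and domain binding on all forty pairs, then negative-stain EMPEM on about four donors. That gives you cohort-level numbers plus a view of sites your mAbs miss. I'd skip HDX, because polyclonal protection is hard to interpret and unlikely to repay the cost.

1. In months one and two, aliquot each serum, reserving about 600 µL for EM, 250 µL for binding assays and the rest for repeats. Check that your mAbs bind the updated spike, since many older ones don't, and bin them against each other. Fill gaps so that you cover the main RBD classes, NTD and S2.
2. By month three, run ELISA dilution series against ancestral and vaccine-matched spike, RBD and NTD, plus S2. Add nucleocapsid to help classify infection history, remembering that those antibodies wane.
3. By month five, finish BLI competition. Load biotinylated stabilized spike, bind serum, then measure residual mAb binding. Pilot dilutions from 1:10 to 1:100 to avoid saturation, and run each pair together with prepandemic serum and self-competition controls. Forty pairs against six mAbs means 480 measurements before replicates, so move to competition ELISA if sensor costs or volumes bite.
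4. From months four to seven, image pairs chosen to span infection histories and response patterns. Map both visits against updated and ancestral spike separately, because recalled Fabs may hold the older spike yet fall off the updated one during SEC. Compare visits within each spike, then combine the sites that appeared or increased. Complex about 500 µg of Fab with 10 to 15 µg of spike overnight, run SEC, stain promptly, and aim for 100,000 particles each. Budget roughly four samples, or one donor, per TEM day. It's uncertain how much ancestral spike will add, so use early sessions as a pilot, and drop it in favor of more donors if it adds no sites. Grids keep well, so prepare them ahead.
5. Keep the last two months for repeats and analysis, using within-person changes as your main endpoint. Check any site seen only on ancestral spike by competition on the paired sera.

Competition includes steric blocking from neighboring sites, so report regions rather than precise epitopes. Treat EM as qualitative, with missing sites reported as undetected.

If you also want to distinguish recalled from variant-specific antibodies, deplete a small aliquot with ancestral spike and measure the remaining binding to the updated one. That would be the most valuable addition for a booster study.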